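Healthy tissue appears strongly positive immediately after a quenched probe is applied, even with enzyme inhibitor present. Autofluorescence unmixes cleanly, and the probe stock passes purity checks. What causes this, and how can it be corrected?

The likeliest cause is residual fluorescence from intact probe. Quenching is incomplete, and a probe that is 95% quenched still glows as brightly as a twentieth of that amount fully cleaved. A concentrated layer can therefore swamp real activation. It appears immediately, ignores inhibitor and passes purity checks, and a library with only one dye spectrum counts it as activation.

To check, put the same concentration and a similar depth of probe on a nonfluorescent surface, and image it at the same settings beside a fully digested sample. If the intact probe is about as bright as the tissue, that's your answer.

Intact probe can have a different spectrum from activated probe, so try unmixing it as its own component. Since tissue can alter spectra, record intact probe on skin or other nonactivating tissue immediately after application, and activated probe on a lesion at peak signal. Subtract autofluorescence from both, unmix with both in the library, and quantify only the activated channel. Your probe may not shift enough, so check that the peak-normalized spectra differ by more than replicates do, and that healthy and inhibited tissue fall mainly in the intact channel.

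Also try threefold, tenfold and thirtyfold dilutions in the smallest volume that covers the area, choosing by lesion-to-normal contrast. If the spectra won't separate and the cleaved product is retained, rinse after five to ten minutes. Failing that, take a frame immediately after application and measure the increase from it, keeping the tissue still and the detector unsaturated. This removes only a constant offset, so later pooling or drainage still distorts the curve.

If the probe is dark alone but brightens on contact, it is probably being unquenched without cleavage. Binding to albumin or membranes can separate dye from quencher, or disperse self-quenched aggregates. An immediate jump on adding purified albumin to the tube supports this. Lowering the dose and removing any detergent from the vehicle may help, but you may need a more hydrophilic or better quenched probe.

Cleavage by an enzyme your inhibitor misses is less likely, since that usually builds over minutes. If the signal does keep climbing, preincubate with a broad inhibitor cocktail for 30 minutes and compare with a noncleavable control probe. A dark control alongside a bright test probe points to cleavage and the need for a more selective substrate.

Should background remain too high, a covalent activity-based probe lets you wash and keep the cell-bound signal, although labeled secreted enzyme may rinse away, so analyze washed and unwashed images separately.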